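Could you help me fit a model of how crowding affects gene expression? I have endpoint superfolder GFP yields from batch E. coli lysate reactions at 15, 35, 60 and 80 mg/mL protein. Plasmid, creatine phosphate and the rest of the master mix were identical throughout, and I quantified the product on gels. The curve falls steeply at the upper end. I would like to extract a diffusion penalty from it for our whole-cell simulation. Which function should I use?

Hold off on fitting, because your penalty would absorb a recipe effect. The nucleoside triphosphate (NTP) optimum climbs with lysate concentration, so a fixed mix handicaps your densest samples.

Rerun each concentration with single, double and triple NTPs, taking single as 1 mM each of ATP and GTP and 0.67 mM each of CTP and UTP. Readjust magnesium around each winner. Much of the decline may disappear, even though high NTPs suppress dilute lysate. Model the best yield at each concentration. The mechanism is unsettled, so any remaining decline still needs independent evidence before you attribute it to diffusion.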